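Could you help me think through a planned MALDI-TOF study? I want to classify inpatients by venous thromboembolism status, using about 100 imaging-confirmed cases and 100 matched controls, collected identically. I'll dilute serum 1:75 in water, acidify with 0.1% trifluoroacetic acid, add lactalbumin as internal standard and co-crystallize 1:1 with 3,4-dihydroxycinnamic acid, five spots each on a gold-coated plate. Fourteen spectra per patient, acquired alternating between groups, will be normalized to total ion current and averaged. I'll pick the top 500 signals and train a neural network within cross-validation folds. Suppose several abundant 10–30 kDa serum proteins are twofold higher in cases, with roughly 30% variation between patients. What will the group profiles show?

Let's follow the serum onto the plate. Diluting 1:75 leaves us roughly 1 mg/mL protein and 2 mM salt, both workable for MALDI. Water can precipitate some globulins, but the acid helps keep proteins dissolved, and it also dissociates complexes, so we'll see subunits such as the transthyretin monomer. The gold is essentially a conductive support, and with no wash step it selects nothing. Our matrix, caffeic acid, is an established one for intact proteins. Its catechol can oxidize to a quinone that reacts with proteins, but that is slow in fresh, acidic solution. Any minor adducts should appear in both groups and would hardly erase a twofold difference.

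Next we have lactalbumin, which adds its own peak near 14.2 kDa. That is close to transthyretin at about 13.8 kDa and doubly charged apolipoprotein A-I at about 14.0 kDa. A heavy spike could obscure those neighbours, but it won't hide several proteins spread across 10–30 kDa. An unspiked spot will show us what lies underneath.

Then there is competition for signal, through both ionization and normalization to total ion current. If our raised proteins supply a fifth of the control signal, doubling them raises the total by 20%. They then appear about 1.7-fold higher, while everything else falls to about 0.83. They would have to supply most of the signal for the increase to vanish, which is unlikely with albumin and many other proteins contributing. Averaging fourteen spectra should also bring crystal-to-crystal noise below the 30% patient variation.

So we should see clearly higher peaks in cases at those proteins' masses, roughly 1.5- to 2-fold, with echoes at their doubly charged positions and perhaps slight dips elsewhere. Individual patients will overlap on any one peak, but the group means will separate clearly, and the classifier should perform well above chance. We can run it as planned.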